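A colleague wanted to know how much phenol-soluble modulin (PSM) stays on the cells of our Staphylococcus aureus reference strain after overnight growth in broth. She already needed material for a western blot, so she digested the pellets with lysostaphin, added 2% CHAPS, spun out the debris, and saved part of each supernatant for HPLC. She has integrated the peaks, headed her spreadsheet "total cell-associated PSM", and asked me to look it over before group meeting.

Repeat the extraction on intact cells, and take "total" off the spreadsheet. Digesting cells before adding CHAPS releases more protein but recovers less PSM than simply washing them with CHAPS or guanidine. These amphipathic peptides may stick to liberated proteins or lipids and leave with the debris. That explanation is untested and the evidence for the loss is narrow, so no standard factor can correct her numbers.

For the repeat, she should do the following.

1. Pellet 5 ml of overnight culture and analyze the medium separately, since the surface carries only about 10–20% of recovered PSM.
2. Vortex the undigested cells in 300 µl of 6 M guanidine hydrochloride for 10 minutes, then spin at about 20,000g for 5 minutes. A 2% CHAPS wash also works.
3. Dry the supernatant, extract with 1 ml of 40% acetonitrile, and spin. Dry 800 µl, redissolve in 300 µl of water, clarify, and inject 100 µl.
4. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. Hold 50% acetonitrile for about 32 minutes to separate PSMα1 from δ-toxin, then ramp to 90% over 18 minutes.
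5. Convert each peak to mass with its N-formylated standard, and divide by the culture equivalent injected, 5 × 0.8 × 1/3 = 1.33 ml.
6. Run equal cell equivalents of wash and lysate on SDS-PAGE. The wash should show fewer bands.

To learn how much her first preparation loses, she can split a fresh pellet into intact and digested portions and extract both with CHAPS, setting the detector range on the intact wash. She should report the wash as "extractable surface PSM". Subtracting it from the lysate will not tell her what is inside the cells.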